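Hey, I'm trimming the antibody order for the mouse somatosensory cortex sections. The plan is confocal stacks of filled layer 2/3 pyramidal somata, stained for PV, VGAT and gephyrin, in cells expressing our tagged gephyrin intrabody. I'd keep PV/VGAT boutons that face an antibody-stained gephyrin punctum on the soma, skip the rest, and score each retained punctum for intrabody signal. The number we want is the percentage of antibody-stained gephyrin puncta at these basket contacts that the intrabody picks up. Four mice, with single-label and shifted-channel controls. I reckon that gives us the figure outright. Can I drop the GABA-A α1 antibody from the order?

The requested percentage has antibody-stained gephyrin puncta at PV/VGAT contacts as its denominator. An α1 stain would help identify synapses that the gephyrin antibody misses, but those fall outside that definition. It would also mark only one receptor subunit, so it would not provide a complete census of basket synapses anyway.

The next concern is whether the antibody is a fair reference. Its staining can depend on fixation, penetration and, for some clones, phosphorylation, so the retained puncta may favour certain clusters. The intrabody could also alter clustering or antibody access in expressing cells. These effects would matter for a claim about all native gephyrin, but the stated figure concerns the puncta that stain in those cells, and α1 would not cleanly correct it.

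False matches are a more direct threat. Bleed-through could make one gephyrin label appear in the other channel, which the single-label controls address. Diffuse intrabody or crowded puncta could produce chance overlap, which the shifted-channel control estimates, provided the shift keeps the comparison along the somatic edge. Requiring PV, VGAT and apposition to a filled soma makes misassigned contacts a small risk. Selecting puncta before scoring the intrabody also avoids circularity, and four mice allow a reasonable descriptive estimate with variation reported between animals.

Yes, the α1 antibody can be dropped with good confidence. The planned stains and controls should give the percentage as defined.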